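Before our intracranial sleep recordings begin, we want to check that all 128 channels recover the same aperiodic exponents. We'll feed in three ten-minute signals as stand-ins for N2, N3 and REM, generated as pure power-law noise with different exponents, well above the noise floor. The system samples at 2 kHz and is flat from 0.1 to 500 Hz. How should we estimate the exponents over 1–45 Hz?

The natural choice, a straight log-log fit, rules out curvature beforehand, and anything a model wrongly rules out can leak into its estimates. In patients, the leak comes from a knee in the spectrum. Knee frequency changes with sleep stage and tilts the line, even though the exponent beyond the knee is much the same in N2, N3 and REM.

This requires a bend in or near the fitted band. Your signals have none by construction, and the flat passband adds none, so a zero knee is simply correct.

Compute Welch spectra with 15-second windows, regress log power on log frequency over 1–45 Hz, and take minus the slope. Compare each channel's value with the exponent that you generated.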